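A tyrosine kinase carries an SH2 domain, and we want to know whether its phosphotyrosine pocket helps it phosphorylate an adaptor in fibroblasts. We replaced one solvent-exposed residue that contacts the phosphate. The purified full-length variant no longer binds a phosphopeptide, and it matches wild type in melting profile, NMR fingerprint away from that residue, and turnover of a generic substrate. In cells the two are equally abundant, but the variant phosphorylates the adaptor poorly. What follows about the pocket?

Use the point mutant as it stands, and conclude that the pocket promotes adaptor phosphorylation under these conditions. To see why, approximate the signal below saturation as

S = B + E × F × R.

Here B is background from endogenous kinases, E is expression, F is the enzyme's general competence, and R is recruitment of the adaptor. Measure B with empty vector and a kinase-dead control, subtract it, and divide mutant by wild type:

(Sₘ − B)/(S₀ − B) = (Eₘ/E₀) × (Fₘ/F₀) × (Rₘ/R₀).

A weak signal identifies a recruitment defect only if the first two ratios are near one. Replacing a buried residue can violate this, because a damaged domain may impair an enzyme that would work without it. In that case you would first delete just the domain, keeping its linkers.

Here the residue is exposed, and folding and turnover are intact, so Fₘ/F₀ is about one. Expression also matches, which leaves recruitment. Your question concerns one pocket, and this validated substitution answers it without a deletion.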